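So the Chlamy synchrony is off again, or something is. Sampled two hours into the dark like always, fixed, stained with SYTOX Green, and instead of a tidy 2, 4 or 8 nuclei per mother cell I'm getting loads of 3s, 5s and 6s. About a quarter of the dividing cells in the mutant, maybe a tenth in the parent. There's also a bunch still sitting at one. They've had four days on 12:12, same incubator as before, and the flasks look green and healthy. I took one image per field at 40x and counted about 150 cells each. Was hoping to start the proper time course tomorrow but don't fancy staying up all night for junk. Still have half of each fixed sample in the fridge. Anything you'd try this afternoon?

I'd take z-stacks of the leftover samples. My best bet is that single images are missing nuclei, since those in a dividing Chlamy cell lie at different depths, and a four easily reads as three, or an eight as five or six. Larger mutant cells or more division rounds would make that worse.

Cover the whole cell in roughly 0.5 µm steps with your highest NA objective, adding brightfield and a spacer under the coverslip. Score about 50 dividing cells per strain, first from the middle plane, then by scrolling through the stack. Avoid projections, which merge overlapping nuclei.

- If the odd counts become fours and eights, it was the imaging. Go ahead tomorrow with stacks.
- If the extra spots are small, faint or lost in haze, suspect chloroplast nucleoids or RNA, since SYTOX stains both. Treat an aliquot with RNase A at 0.1 mg/ml for an hour at 37°C, restain and count only the large, bright bodies.
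- If brightfield shows touching cells or broken mother walls, you're counting clumps or partly hatched clusters. Dilute, pipette gently and score only intact mothers.
- If intact mutant cells still give odd counts while the parent cleans up, you may have a division phenotype, which makes the time course well worth doing. Poor synchrony between cells would only change the mix of 1, 2, 4 and 8.

For the cells with one nucleus, check size. Small ones are probably released daughters or cells that never reached commitment, while large ones have probably yet to divide. I'd postpone only if the parent has many more large, undivided cells than usual. In that case, check the timer and light leaks, and give it two or three more cycles, diluting daily to stay around a million cells per ml or below.

If you go ahead, start sampling an hour or two before lights off so you catch the earliest divisions.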